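Disabling something does not guarantee a zero. A mycobacterial protein with a mutated secretion signal may stop reaching the medium yet remain extractable from the cell surface, for unresolved reasons. Used as a negative control, it makes true signal look like background.

Likewise, the protein GDF15 with its cleavage site mutated still yields a mature-sized product in Caco-2 cells, possibly through another site. The mechanisms need not match, but each mutant keeps something it was meant to lose.

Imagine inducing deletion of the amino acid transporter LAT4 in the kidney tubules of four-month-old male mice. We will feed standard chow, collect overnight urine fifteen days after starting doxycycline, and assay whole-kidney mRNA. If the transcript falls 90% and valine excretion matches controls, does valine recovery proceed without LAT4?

That inference treats a knockout as empty, though any working residue would make the lost function seem unnecessary.

| Case | Reassuring evidence | What remains |
|---|---|---|
| Bacterial export | Empty medium | Extractable protein |
| GDF15 | Mutated site | Mature-sized product |
| Kidney | Low mRNA | Previously made LAT4 |

About 70% of cortical LAT4 persists at this stage, so normal urine could falsely exclude it from valine recovery.

The first two cases may need different constructs, whereas this one needs time. Dose on days 0–10, boost on days 28–30, and collect at five weeks. Immunoblot cortex on its own, aiming for 90% protein loss. Include a group fed 40% casein from day 28, because even well-depleted kidneys may spill little valine on normal chow.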